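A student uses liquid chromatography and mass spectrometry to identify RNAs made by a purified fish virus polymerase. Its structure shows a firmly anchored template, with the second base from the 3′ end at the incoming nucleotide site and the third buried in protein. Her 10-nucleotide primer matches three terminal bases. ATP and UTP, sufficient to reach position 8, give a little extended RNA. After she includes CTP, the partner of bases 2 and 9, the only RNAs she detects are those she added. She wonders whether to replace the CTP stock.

**Question 1. What could explain the loss even if the CTP is pure?**

The primer reaches beyond the base in the incoming nucleotide (+1) site toward one that is unavailable. It can extend weakly until CTP, which matches the +1 base, probably outcompetes it. Binding need not produce unprimed RNA, so no new masses have to appear.

**Question 2. How should she change the primer?**

She should remove its last nucleotide so that it ends opposite base 2. Adding matches for stability would leave the seating problem unsolved. Product length is primer length plus last position copied minus overlap, so she should seek the mass of a 9 + 8 − 2 = 15-nucleotide RNA with ATP and UTP.

**Question 3. How can she check this, given that competition has not been measured directly?**

She should test both primers with ATP and UTP, with the same CTP added, and with all four NTPs. If only the shorter primer's product survives and lengthens, overlap is implicated. If both fail, a dinucleotide complementary to bases 1 and 2 tests whether the enzyme is active.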